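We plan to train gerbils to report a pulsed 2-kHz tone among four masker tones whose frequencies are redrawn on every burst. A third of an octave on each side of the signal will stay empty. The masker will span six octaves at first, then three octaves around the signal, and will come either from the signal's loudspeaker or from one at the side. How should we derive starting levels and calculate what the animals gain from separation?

Give each masker range its own co-located baseline, measured in interleaved blocks in the same animals. The reason follows from how the thresholds combine.

Let C be the co-located threshold and S the separated one. Release for the narrow masker is C(narrow) − S(narrow). Substituting C(broad) understates it by exactly C(narrow) − C(broad).

To forecast that error, note that the same four tones crowd into 2.33 usable octaves instead of 5.33. If we assume that masking follows average energy per octave, the rise is 10 log10(5.33/2.33), or about 4 dB. In young, normal-hearing humans hearing four 45-dB SPL tones in free field, however, thresholds average about 20 dB higher with the narrow range. The cause is unknown, and differences in listeners, practice and density could contribute.

For gerbils, that is a reason to check. Interleave quiet, broad, narrow and density-matched broad conditions in a few animals with co-located sources, allowing for the matched masker's higher total level. Leave room for a 20-dB rise in that pilot, and set the main starting levels above the thresholds it gives.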